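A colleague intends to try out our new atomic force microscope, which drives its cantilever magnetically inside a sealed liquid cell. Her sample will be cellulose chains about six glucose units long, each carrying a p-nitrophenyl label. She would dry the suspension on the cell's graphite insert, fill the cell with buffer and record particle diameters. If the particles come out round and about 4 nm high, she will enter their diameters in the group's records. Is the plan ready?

Most people would check the height and carry on. However, in liquid imaging of this dried, rehydrated cellulose, graphite gives round, poorly tracked features about 4 nm high, much like the measurable sheets on mica. A believable height therefore cannot validate a diameter. The cause is unsettled, and she should not count on a different cantilever drive to cure it.

She should replace the insert with freshly cleaved mica and rescan each field, lowering the force first if outlines shift. Record only repeatable outlines, described as mica-bound, dried and rehydrated sheets.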